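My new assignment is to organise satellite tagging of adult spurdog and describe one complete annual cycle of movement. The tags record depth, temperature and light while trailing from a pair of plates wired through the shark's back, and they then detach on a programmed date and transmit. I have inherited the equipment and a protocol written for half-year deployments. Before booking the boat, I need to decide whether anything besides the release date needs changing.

Simply extending the timer could give me an "annual" record that stops around month six or seven, because wires in the thin muscle near the fin's rear can migrate out. I need to shift both plates forward and run the leading wire through the cartilage where the first dorsal spine begins. The second wire goes parallel, through muscle. I will locate the cartilage in a matching carcass beforehand, confirming a path clear of the hard spine and vertebrae. Since the evidence is thin, I will also inspect any recaptures for shifted wires.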